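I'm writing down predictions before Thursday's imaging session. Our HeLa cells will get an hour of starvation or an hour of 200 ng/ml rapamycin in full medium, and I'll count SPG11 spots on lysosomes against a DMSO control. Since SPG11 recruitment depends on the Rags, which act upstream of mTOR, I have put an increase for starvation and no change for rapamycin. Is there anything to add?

Your rapamycin goes into full medium, where it leaves inhibited mTORC1 parked on lysosomes. Change that prediction to a decrease below DMSO. Even with the Rags unchanged, retained mTORC1 may block their other partners, although that mechanism is still a hypothesis. Starvation clears mTORC1 away, so your predicted increase stands.

On Thursday, add an mTOR stain and look for dispersal after starvation but LAMP1-associated puncta after rapamycin. Make sure basal SPG11 spots are clearly detectable, keep spotless cells, and divide each mean count by its matched DMSO mean.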